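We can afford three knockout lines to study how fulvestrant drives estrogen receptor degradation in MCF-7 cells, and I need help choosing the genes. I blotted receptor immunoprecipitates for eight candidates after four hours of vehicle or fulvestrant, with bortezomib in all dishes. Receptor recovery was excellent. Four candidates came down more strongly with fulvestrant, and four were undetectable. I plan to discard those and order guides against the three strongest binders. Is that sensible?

Hold the order, because bortezomib may have skewed your ranking. Proteasome inhibition can improve bait recovery while weakening real binding: MG-132 can boost Insig-1 on HMG CoA reductase yet reduce UBIAD1. Evidence is sparse, so check your own bait. Find a short fulvestrant exposure that leaves enough receptor without inhibitor, using more cells if needed. Retest all eight candidates with vehicle and fulvestrant, each with and without bortezomib. Divide background-corrected partner signal by precipitated receptor, and choose your knockouts chiefly by the fulvestrant-induced gain in the inhibitor-free pair.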